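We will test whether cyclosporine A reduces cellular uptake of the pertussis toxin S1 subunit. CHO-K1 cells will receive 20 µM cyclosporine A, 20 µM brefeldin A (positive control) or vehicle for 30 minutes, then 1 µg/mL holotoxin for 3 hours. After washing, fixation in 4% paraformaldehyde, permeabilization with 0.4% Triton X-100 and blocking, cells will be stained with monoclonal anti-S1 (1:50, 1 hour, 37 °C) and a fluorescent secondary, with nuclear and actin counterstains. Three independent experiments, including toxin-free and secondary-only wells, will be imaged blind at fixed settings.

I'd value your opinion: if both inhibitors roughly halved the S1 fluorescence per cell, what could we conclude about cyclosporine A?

Let's follow S1 through the cell. It binds as part of the holotoxin, enters endosomes and travels through the Golgi to the endoplasmic reticulum. A small share then separates, reaches the cytosol and is eventually degraded. Our image counts whatever survives fixation and permeabilization and exposes the epitope, wherever it sits.

Now let's place brefeldin A on that route. It blocks onward transport while leaving binding and endocytosis largely intact. If we were counting all cell-associated S1, we would expect mainly redistribution, so a halving needs explaining.

One possibility is that the monoclonal sees released S1 much better than S1 in assembled toxin. Because much of the toxin probably remains assembled, this could dominate the signal, and blocking release would dim the cells without changing entry. Toxin-free and secondary-only wells cannot reveal that. Alternatively, diverted toxin could be recycled or degraded. Extraction by Triton seems less likely to explain a twofold difference after fixation.

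So we could conclude that cyclosporine A reduces antibody-detectable S1, but we couldn't conclude that it reduces uptake into the cell. A later block, such as impaired cyclophilin-assisted delivery to the cytosol, is the likelier explanation, although matching brefeldin A doesn't establish a shared step. We should bind holotoxin to cells at 4 °C and stain immediately to see whether the antibody recognises it. Then we can measure total internalised S1 by denaturing blot after removing surface toxin, and cytosolic S1 after selective digitonin extraction, checking for organelle leakage.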